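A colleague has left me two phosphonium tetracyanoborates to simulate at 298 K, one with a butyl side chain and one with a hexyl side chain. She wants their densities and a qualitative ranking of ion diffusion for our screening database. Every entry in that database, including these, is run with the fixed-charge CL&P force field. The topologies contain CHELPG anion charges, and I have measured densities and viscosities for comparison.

These diffusion data will come from ions moving under Lennard-Jones forces, bonded terms and Coulomb forces between constant point charges. I record their positions and measure how the mean squared displacement grows. Density comes from the average box volume at constant pressure.

Tetracyanoborate does remind me of a hazard. In Drude-polarizable CL&Pol, its CHELPG charges can produce aggregated anions and diffusion several times too slow, possibly because induced dipoles amplify local field errors. There I would switch to atomic dipole moment corrected Hirshfeld charges and scale only cation–anion well depths. But this database uses fixed charges. There are no induced dipoles, and CHELPG gives reasonable results in that setting. I will use the topologies as supplied.

First, I will confirm that equivalent atoms have equal charges and that each ion has the intended total. The Lennard-Jones parameters stay at their CL&P values, because I am adding no polarization to compensate for.

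Next, I will pack a few hundred ion pairs of each liquid, minimize the energy, and equilibrate at 298 K and 1 bar until volume and energy stop drifting. I will average the density and compare it with the measurement.

Then I will run production at that mean volume, saving unwrapped coordinates. For each ion type, I will find the interval where mean squared displacement has a log–log slope near one, fit a straight line against time there, and divide its slope by six to obtain D. Independent starting configurations will give me uncertainties, and I will only rank the liquids if their difference exceeds those.

Finally, I will see whether the less viscous liquid is the more mobile one. Models with full, fixed ionic charges commonly underestimate absolute diffusion, so I will label the values with the force field and present the ranking as qualitative. That answers her question and keeps both entries comparable with the rest of the database.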